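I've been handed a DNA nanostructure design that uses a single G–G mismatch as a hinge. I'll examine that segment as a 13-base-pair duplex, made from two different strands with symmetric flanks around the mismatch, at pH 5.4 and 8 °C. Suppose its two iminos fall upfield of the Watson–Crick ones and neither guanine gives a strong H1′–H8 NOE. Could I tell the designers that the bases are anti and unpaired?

I'd be arguing from missing signatures, at a site with interchangeable partners. But something that jumps between two well-ordered states can lose its sharp signals through broadening, and so pass for something with no order at all.

Guanines taking turns in syn can lose their strong NOE in just that way. The imino positions wouldn't decide matters either, since an imino bonded to a carbonyl also resonates upfield. I might promise the designers an open joint where they actually have a hydrogen-bonded pair.

I could say only that the spectra fit the likelier starting model, a Hoogsteen pair exchanging between syn–anti and anti–syn. One peak would come from the anti imino bonded to O6, and the other from the exposed syn imino.

Before reporting, I'll have one strand made with the deoxy form of N1-methylguanosine at the mismatch, to hold one orientation still. A C8 roughly 4 ppm downfield of helical anti values, backed by a strong H1′–H8 NOE, would identify syn. If the syn imino also disappears while the anti imino and its neighbours hardly shift, I'll report that the unmodified hinge is paired and exchanging.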